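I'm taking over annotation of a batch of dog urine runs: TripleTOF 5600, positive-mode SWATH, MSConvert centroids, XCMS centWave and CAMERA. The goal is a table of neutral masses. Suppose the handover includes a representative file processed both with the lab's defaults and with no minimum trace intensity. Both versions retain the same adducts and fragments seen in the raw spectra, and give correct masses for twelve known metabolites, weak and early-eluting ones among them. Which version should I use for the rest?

My worry with TripleTOF files would be centWave's `c(3, 100)` prefilter, which can leave protonated ions in place while deleting the adducts and fragments CAMERA needs for neutral masses. Seeing [M+H]+ peaks alone wouldn't reassure me. But this handover supplies the evidence that counts: on a representative file, the default preserves both the companions and the correct masses, even for faint and early compounds. Switching it off gains nothing on either measure, and I needn't repeat the comparison. I'll keep `prefilter = c(3, 100)` and run the batch as usual.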